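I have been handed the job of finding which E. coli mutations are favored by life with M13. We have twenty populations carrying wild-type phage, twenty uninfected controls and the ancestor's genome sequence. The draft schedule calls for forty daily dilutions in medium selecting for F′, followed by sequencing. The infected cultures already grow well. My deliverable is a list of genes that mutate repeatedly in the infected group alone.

My gene list depends on those populations actually living with M13 throughout. Under plain dilution, most could lose it, probably through phage-free daughters, and I would largely be comparing two uninfected groups. Keeping F′ will not ensure persistence, and good growth could continue after the loss.

I will therefore make uninfected ancestor about 1% of every inoculum. I need a new overnight from frozen stock each time, diluted 1:100. Each well gets 2 µl of that, 2 µl of the preceding culture and 196 µl of medium, with the dilution corrected if densities differ.

This brings in ancestral alleles, so my controls need identical additions. Otherwise I would confound immigration with infection. Using 50% would replace half my evolving population daily. Still, 1% is not a proven optimum, so I must verify that it works.

At every fifth transfer, including the last, I will spot all forty filtrates on ancestral lawns and follow negatives with phage PCR. Before counting mutations, I will flag any line that stopped producing phage and any control that acquired it.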